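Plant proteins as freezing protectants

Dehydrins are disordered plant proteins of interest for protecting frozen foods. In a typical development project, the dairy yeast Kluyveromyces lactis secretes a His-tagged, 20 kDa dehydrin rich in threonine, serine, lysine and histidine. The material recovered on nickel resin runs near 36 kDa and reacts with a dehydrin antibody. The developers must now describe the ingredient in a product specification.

The specification should give apparent mass and antibody reactivity, and allow for truncation until both termini have been identified. Yeast proteases can cut after exposed lysines, while O-mannose chains can retard the resulting pieces beyond the position expected for the entire protein. A histidine-rich piece may also bind nickel without any tag, and adding guanidine does not exclude this.

To define the ingredient, locate cuts that would part the tag from the histidine clusters and likely glycosylated stretches. Express versions tagged at each end, and compare their tag blots with the dehydrin blot. Examine stained gels for small companion fragments. Most importantly, subject each prominent band to Edman degradation. An internal start proves shortening however high the band runs, and the remaining residues, at roughly 110 Da each, set an upper limit on its polypeptide mass. If there are no N-glycosylation sites, periodic acid–Schiff staining and a shift after α-mannosidase treatment support O-mannosylation.

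Evidence for this pattern comes from limited work in Pichia, and the role of native histidines is inferred. These checks show whether the pattern holds in another yeast.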